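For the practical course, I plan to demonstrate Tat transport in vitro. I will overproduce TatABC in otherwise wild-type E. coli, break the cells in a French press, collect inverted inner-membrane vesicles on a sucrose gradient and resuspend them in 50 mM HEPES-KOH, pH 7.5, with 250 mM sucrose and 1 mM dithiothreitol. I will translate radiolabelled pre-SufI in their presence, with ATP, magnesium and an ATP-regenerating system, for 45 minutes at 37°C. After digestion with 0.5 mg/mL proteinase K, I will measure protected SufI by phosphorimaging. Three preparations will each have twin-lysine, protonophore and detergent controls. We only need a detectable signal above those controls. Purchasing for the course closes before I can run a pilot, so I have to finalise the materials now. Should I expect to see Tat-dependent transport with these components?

Tat runs on the proton motive force, and your mixture contains no respiratory substrate such as NADH, so we need to account for how the vesicles become energised. Your strain has its normal ATP synthase, and inversion puts the catalytic head on the outside. Given magnesium and ATP, it should run backwards and pump protons inward, while the regenerating system sustains it alongside translation. That would fail in an ATP synthase deletion strain, but yours is otherwise wild type.

Could the heads come off during preparation? Stripping them usually takes very dilute buffer and EDTA, and you have 50 mM HEPES with no chelator. I would expect enough to remain. Overproducing TatABC deals with the other likely limitation, which is having too few translocases in the membrane.

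The substrate suits the experiment as well. Tat needs a folded protein, and SufI folds without having a cofactor inserted. It does not depend on disulphide formation either, so the dithiothreitol should be harmless. Making it beside the vesicles lets fresh precursor reach the translocase before it has much chance to aggregate.

Then consider whether the sample could beat its controls without any transport. Detergent exposes protein that is merely sheltered by membranes, and a protonophore might reduce the amount translated, so neither comparison would settle it alone. But the twin-lysine precursor meets intact, energised vesicles and has the same charge and mature domain, so it should stick and resist digestion much as the normal precursor does. Any folded SufI that survives proteinase K by itself should also appear in the detergent lane. A band above all three would be hard to explain except by Tat.

Probably only a small share of the precursor will get inside, but radiolabel is sensitive and you only need detection. I am reasonably confident that you will see Tat-dependent transport, with some variation in strength among the three preparations. Go ahead and order the materials as listed.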